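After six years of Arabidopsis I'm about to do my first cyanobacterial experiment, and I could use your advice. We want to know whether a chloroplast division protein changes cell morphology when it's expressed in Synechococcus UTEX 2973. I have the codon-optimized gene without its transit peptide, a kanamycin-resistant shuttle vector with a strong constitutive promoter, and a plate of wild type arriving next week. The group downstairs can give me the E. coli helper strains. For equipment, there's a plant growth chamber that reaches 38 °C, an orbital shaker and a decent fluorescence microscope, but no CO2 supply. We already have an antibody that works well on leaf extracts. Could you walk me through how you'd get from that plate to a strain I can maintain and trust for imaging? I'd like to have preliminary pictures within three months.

I'd introduce it by triparental conjugation, and three months is realistic. My one change would be to build an IPTG-inducible version now, because constitutive expression of a division protein can select for cells that have silenced it. Take both versions and an empty vector through together, after checking that the vector has an oriT and replicates in 2973.

When the plate arrives, restreak on BG-11 and start shaken flasks at 38 °C under about 50 to 100 µmol photons per square metre per second. Air is fine, although growth is slower. Add a water tray against evaporation, and freeze wild type at minus 80 °C in 5 to 8% DMSO.

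Ask downstairs for the pRL443 conjugal strain and a pRL623 helper strain, and transform your plasmid into the latter. Wash overnight cultures free of antibiotics, mix 100 µl of each with 200 µl of concentrated cyanobacteria, and spread on filters on BG-11 with 5% LB. After a day in dim light, move the filters to BG-11 with 50 µg/ml kanamycin, putting some on 5 and 15 µg/ml as a precaution. Include a mating without your plasmid at each dose, and expect colonies in about a week.

Restreak four to six colonies twice, checking on LB that the E. coli are gone. The constitutive strain might tolerate only a tenth or so of the usual kanamycin, since stronger selection may favor more plasmid copies and so more protein. In liquid, test twofold dilutions from 50 to about 1.5 µg/ml alongside wild type. Early growth can mislead, so choose a dose that stops wild type but allows several subcultures without lysis, which turns the supernatant blue.

Sequence across the promoter and gene, freeze three independent clones immediately, and start each experiment from those stocks. Blot whole cells grown at your chosen dose beside leaf extract and the empty vector strain, since your antibody may recognize the cyanobacterial homologue. Aim to reach this point by week eight.

Image exponentially growing cells on 1.5% agarose pads in BG-11, using brightfield and chlorophyll fluorescence, and measure a few hundred per clone. Match kanamycin, light and density to the empty vector control, because all can affect cell length. For the inducible strain, try 0, 0.1 and 1 mM IPTG for 24 hours. If the constitutive construct gives few colonies or only mutated ones, rely on that series for your pictures.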